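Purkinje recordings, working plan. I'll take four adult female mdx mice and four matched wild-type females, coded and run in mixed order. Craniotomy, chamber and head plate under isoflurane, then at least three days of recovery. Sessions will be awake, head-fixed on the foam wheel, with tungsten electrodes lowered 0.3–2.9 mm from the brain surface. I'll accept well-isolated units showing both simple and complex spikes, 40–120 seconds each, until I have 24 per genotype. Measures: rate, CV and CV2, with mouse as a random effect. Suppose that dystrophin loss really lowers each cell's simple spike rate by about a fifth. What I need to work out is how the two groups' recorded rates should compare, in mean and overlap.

A reduction in every cell's rate should carry through to the recorded mean, provided that comparable cells are sampled in both groups. Simple spike rates in awake mice vary widely, so a rough working figure for wild types is 70 Hz with a between-cell standard deviation of 20–25 Hz. A fall of one fifth gives about 56 Hz, a shift of roughly 0.6 standard deviations.

One concern is that dystrophin is X-linked, so heterozygous females would be mosaic and show a diluted effect. However, female mdx mice ordinarily means homozygotes, which are viable and routinely bred, so this matters only if carriers were supplied. Another is that unit selection could miss slowed cells. That would require them to become nearly silent, whereas a cell firing at 40–60 Hz is easily found. Requiring complex spikes also excludes cerebellar nuclear neurons encountered on the deeper tracks.

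Location and behaviour deserve more weight, because rates differ between zebrin zones and change with locomotion, sometimes by as much as the proposed effect. Erasing a 14 Hz difference would nevertheless take a large, consistent imbalance between genotypes. With the same chamber position and similar tracks, location should mainly add scatter, and comparing quiet periods would guard against mdx mice running less.

The recorded mdx mean should therefore be about 20% lower, with extensive overlap between individual cells. On these rough figures, the distributions would share about three quarters of their area, and a randomly chosen mdx cell would be slower than a randomly chosen wild-type cell about two times in three. With 24 cells per group, the standard error of the difference would be around 6–7 Hz, and somewhat larger once variation among the four mice per genotype is included. A downward shift is thus likely to be visible, but it could easily miss statistical significance despite being real.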